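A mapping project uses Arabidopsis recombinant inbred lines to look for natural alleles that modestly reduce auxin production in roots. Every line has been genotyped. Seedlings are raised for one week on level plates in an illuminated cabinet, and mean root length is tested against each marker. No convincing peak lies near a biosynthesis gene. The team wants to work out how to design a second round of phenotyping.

The usual response is to measure more seedlings, but replication helps little when the growth conditions leave an allele almost without effect.

Write a line's score as baseline + a(E)g + noise, where g is zero or one for the allele and a(E) is its effect in environment E. Detection depends on a(E) divided by its standard error. Quadrupling replication at best halves that error, so first try enlarging a(E).

The mild biosynthesis mutant wei8 shows how. Its effect on length is near zero on level, lit plates and becomes measurable when darkness precedes light. Add vertical growth, and gravitropism fails badly while meristems degenerate.

Accordingly, keep the plates vertical through three dark days and four continuously lit days, with wei8 and its wild type on each. Map root length, downward reach divided by length, and the frequency of degenerated tips.

Natural alleles may not follow wei8, for which the evidence is itself limited. Verify that the controls diverge before phenotyping the population, and test any locus by auxin measurement or rescue.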